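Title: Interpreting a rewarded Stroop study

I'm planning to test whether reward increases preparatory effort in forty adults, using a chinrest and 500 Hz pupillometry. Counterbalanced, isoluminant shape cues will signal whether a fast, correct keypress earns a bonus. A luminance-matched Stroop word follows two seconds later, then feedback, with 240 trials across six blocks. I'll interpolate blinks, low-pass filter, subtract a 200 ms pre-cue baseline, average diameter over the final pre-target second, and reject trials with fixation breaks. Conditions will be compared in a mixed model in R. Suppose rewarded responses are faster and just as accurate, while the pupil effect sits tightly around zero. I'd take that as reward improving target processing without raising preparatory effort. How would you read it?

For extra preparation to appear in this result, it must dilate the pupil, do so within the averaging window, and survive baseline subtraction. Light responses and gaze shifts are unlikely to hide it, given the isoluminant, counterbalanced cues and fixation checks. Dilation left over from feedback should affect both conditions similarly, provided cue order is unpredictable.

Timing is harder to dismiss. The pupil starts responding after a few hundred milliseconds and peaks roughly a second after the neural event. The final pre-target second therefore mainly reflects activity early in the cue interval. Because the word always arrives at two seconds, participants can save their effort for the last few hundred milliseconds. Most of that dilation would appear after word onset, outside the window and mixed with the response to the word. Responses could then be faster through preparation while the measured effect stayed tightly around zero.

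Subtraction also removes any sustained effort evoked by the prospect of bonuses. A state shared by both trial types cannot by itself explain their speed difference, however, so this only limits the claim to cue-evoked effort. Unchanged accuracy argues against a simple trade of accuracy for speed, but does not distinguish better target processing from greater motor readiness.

The useful question is whether late preparation can be separated from the response to the word in these same recordings. Both reach the pupil with a delay, so the first few hundred milliseconds after a luminance-matched word still mostly reflect what preceded it. Little extra diameter will have accumulated by then, but a pupil driven harder should already be widening faster. Rate could thus differ between conditions while mean size does not.

The null in size therefore leaves preparatory effort unresolved. Make dilation rate the main measure, fitting a line to each trial from about 700 ms before onset to 300 ms after, with the window fixed before conditions are compared. Steeper rewarded slopes would suggest increased preparation, and only a tight null there as well would lend weight to the target-processing account.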